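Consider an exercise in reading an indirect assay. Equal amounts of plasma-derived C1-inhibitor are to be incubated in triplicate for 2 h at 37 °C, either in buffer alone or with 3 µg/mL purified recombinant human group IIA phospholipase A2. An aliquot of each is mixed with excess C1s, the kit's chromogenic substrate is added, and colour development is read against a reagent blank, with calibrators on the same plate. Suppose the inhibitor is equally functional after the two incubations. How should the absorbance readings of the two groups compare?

The colour comes from substrate cleaved by whatever C1s remains uninhibited. Each functional C1-inhibitor molecule traps a C1s molecule, so more functional inhibitor means lower absorbance. With no functional inhibitor, the reading would rise to that of C1s alone.

Phospholipase carried over in the aliquot could mimic inhibitor loss if it cleaved the substrate or stimulated C1s. However, it hydrolyses the sn-2 ester of phospholipids at a membrane or micelle surface, and a small soluble peptide substrate offers neither the right structure nor that interface. There is also no good reason to expect it to stimulate C1s, which is already active. It starts at only about 0.2 µM and is then diluted, making meaningful side activity or optical interference unlikely.

Inhibitor decay during the two hours at 37 °C should be slight and shared by both groups. Because C1s is in excess, both should leave measurable residual activity.

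The two groups should therefore give the same absorbance within replicate error, above the reagent blank and below uninhibited C1s, and should convert to the same functional inhibitor level on the calibration curve. Higher absorbance after phospholipase treatment would have indicated loss of inhibitor function.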